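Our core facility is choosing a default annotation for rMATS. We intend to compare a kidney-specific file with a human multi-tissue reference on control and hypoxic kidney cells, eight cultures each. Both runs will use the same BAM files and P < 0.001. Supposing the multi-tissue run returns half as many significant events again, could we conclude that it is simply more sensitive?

Best answer: Most people would ask whether the reads mapped differently, but sharing BAM files rules that out.

What differs is the set of questions asked, since one reference proposes structures that your material doesn't contain. A significance test takes each proposed structure for granted and asks only whether its counts change. An imaginary one can therefore pass, probably on reads from real molecules that share some of its parts.

Isoforms from brain or muscle would be those proposals here. Scoring annotations by list length would credit every such mistake as a discovery, overstating the gain in sensitivity.

So you couldn't conclude that yet. Since rMATS takes its event templates from the annotation, unexpressed isoforms can add both real and nonexistent events, even at your cutoff. Match the two lists by coordinates, allowing the paths to exchange labels. Then verify each path of every call separately, using long reads from these cells or, failing that, split reads over every defining junction. Pool control and hypoxic samples so that true switches aren't rejected. For each annotation, report the number of supported calls and the unsupported fraction, repeating this at several minimum read counts. This screen hasn't been validated, so confirm by RT-PCR some of the gains on which your choice rests.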